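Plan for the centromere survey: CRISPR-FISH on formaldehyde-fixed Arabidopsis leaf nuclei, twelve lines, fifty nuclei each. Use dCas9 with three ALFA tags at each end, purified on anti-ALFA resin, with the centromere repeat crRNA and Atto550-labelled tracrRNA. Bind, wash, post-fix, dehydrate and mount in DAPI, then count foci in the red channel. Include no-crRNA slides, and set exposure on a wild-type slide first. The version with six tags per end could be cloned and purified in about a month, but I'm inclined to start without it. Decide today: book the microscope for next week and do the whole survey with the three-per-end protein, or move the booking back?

The red signal in this survey comes from Atto550 on the tracrRNA. Each dCas9 molecule carries one guide duplex, so it brings the same amount of dye to the centromere whether it has three ALFA tags per end or six. Extra tags could brighten an image developed with a fluorescent anti-ALFA nanobody, but the protocol contains no such step. Here the tags serve only for purification, and three per end are ample for capture. Doubling them could even make elution from the resin harder.

If the slides looked clean and the counts were nevertheless wrong, the likeliest cause would be neighbouring centromeres merging into one focus, or centromeres dispersing in endoreduplicated leaf nuclei. That is a real limit on interpretation, since the count describes resolvable centromeric foci and need not equal chromosome number. It arises from nuclear organisation and optical resolution, however, and a month of cloning would leave both unchanged.

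Faint foci falling below the detection threshold are another conceivable source of undercounting. The Arabidopsis centromere repeat occurs in thousands of tandem copies per chromosome, which makes it an unusually favourable target for a directly labelled guide. Loss of the bound complex during dehydration is also unlikely to matter much, because post-fixation comes first and crosslinks it in place.

The remaining concerns would show themselves early. Inactive protein, or fixation heavy enough to block access, would give a poor wild-type slide when the exposure is set, before time is spent imaging six hundred nuclei. Sticking of protein or labelled RNA to nuclei, along with any red autofluorescence from leaf material, would appear on the no-crRNA slides. A separate pilot would therefore repeat what the first part of the session already establishes, and none of these faults would be cured by more tags.

Nothing in the measurement stands to improve with the longer construct. Book the microscope for next week and run all twelve lines with the three-per-end protein as planned.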